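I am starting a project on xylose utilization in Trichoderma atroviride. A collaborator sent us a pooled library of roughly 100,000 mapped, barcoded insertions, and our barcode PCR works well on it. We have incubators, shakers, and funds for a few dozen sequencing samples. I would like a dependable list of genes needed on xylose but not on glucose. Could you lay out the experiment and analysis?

Most people would shake the pool in broth and extract the biomass, but that can leave replicate gene scores correlated at only about 0.1. Chance differences between germlings may persist because hyphae never separate and remix. Use agar and harvest new conidia, for which you can plan on about 0.6.

1. Revive the library on rich agar with added amino acids, nucleobases, and vitamins, and collect fresh conidia.
2. Set aside a starting reference. Spread the remainder on minimal agar containing either 1% xylose or 1% glucose, in triplicate.
3. Allow about 84 hours at 28 °C for new conidia to mature. Harvest and mix each replicate's spores, extract DNA, and sequence the barcodes.
4. Retain insertions in the central 90% of coding regions. Require three reads per barcode and twenty per gene, summed over the samples being compared.
5. Compute log2(final relative abundance / reference relative abundance) for each barcode, and average within genes.
6. Call a hit when fitness is below −1.5 and fitness divided by its estimated standard error is below −3, against both the starting reference and glucose. Plate scores include sporulation ability, and the glucose comparison filters out general defects in it.
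7. Favor genes supported by several insertions, and confirm them with individual mutants. Expect many genes to go unscored, perhaps most.

Run a small version first. This advice rests on little evidence, and timing or reference preparation may account for some of the advantage. Shared reference and sporulation effects can also raise correlations. Check both that replicates agree and that known xylose pathway mutants are depleted, because familiar genes can appear even when most scores are noise.

If you later study submerged growth itself, or a condition that prevents sporulation, this design will not apply.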